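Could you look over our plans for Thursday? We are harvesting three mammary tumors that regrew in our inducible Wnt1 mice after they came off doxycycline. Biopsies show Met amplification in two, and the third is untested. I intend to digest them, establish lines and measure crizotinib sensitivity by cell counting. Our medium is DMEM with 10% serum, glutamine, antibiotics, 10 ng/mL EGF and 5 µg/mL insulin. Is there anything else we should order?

Order recombinant hepatocyte growth factor (HGF). Even amplified Met can require its ligand, and your supplements may not cover that need. Stalled cells would make an effective drug look inactive.

1. On Thursday, plate the amplified tumors in your medium, without doxycycline, adding 250 ng/mL HGF. Keep smaller HGF-free dishes, and split the untested tumor between both media. This comparison matters because the evidence is modest and other groups' results vary.
2. Check by qPCR that early passages retain their tumor's Met copy number, using a reference gene and normal tissue.
3. Freeze stocks, then reduce HGF as far as growth and amplification allow.
4. Give each line and a non-amplified control three days of vehicle or 500 nM crizotinib, each with and without HGF. Compare doublings, log2(final count/starting count), at equal HGF. Make no resistance call where the control stayed flat.
5. Blot for phospho-Met, which HGF should raise and crizotinib should suppress.

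If a line grows and stays amplified without HGF, maintain it that way, since extra ligand may reduce its drug sensitivity.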